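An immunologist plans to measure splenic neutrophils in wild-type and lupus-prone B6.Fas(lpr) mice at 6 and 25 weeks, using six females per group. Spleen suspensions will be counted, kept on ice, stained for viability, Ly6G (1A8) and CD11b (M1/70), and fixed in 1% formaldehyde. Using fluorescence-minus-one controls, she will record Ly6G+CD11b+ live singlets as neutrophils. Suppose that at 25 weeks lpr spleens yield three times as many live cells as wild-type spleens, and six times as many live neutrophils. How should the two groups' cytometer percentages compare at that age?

The cytometer percentage is the number of neutrophils divided by the number of live singlets, while the absolute count is that fraction multiplied by the spleen's live cell yield. A sixfold rise in neutrophils within a threefold rise in total cells therefore corresponds to a twofold rise in frequency. Expansion of other populations, including the abnormal T cells characteristic of lpr mice, enlarges the denominator and makes the percentage understate the accumulation.

One possible concern is that other myeloid cells in diseased spleens might enter the neutrophil gate. CD11b is widely shared, but 1A8 recognises Ly6G, which is highly selective for mouse neutrophils. It lacks the Ly6C cross-reactivity that makes anti-Gr-1 stain monocytes. To explain the doubled frequency, other cells would have to make up half of the lpr gate, which is implausible with a distinct Ly6G-positive population and with dead cells and doublets excluded. Immature or suppressive granulocytes may be included, but these still belong to the neutrophil lineage.

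Neutrophils can also be lost during preparation. Prompt, cold handling and staining before fixation make a large difference in recovery between groups unlikely. Moreover, both stated ratios describe recovered live cells, so such losses would not change the arithmetic.

At 25 weeks, the lpr neutrophil percentage among live singlets should be about twice the wild-type percentage. For illustration, 2% of 100 million wild-type cells is 2 million neutrophils, whereas 4% of 300 million lpr cells is 12 million. Both frequency and number per spleen should be reported.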